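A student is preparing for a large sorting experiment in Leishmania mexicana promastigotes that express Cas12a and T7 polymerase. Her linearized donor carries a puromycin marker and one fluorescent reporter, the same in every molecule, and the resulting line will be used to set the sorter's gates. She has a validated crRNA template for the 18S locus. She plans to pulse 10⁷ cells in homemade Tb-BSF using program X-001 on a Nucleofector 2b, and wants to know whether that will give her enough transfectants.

**Question 1. When does a routine Tb-BSF transfection yield too little?**

It falls short when a pooled library needs millions of independent integrations, because each routine cuvette supplies only thousands. Such work calls for Cas12a cutting together with the Lonza Basic Parasite Nucleofector kit, which is roughly 20-fold more efficient, and 10⁸ cells per cuvette.

**Question 2. Which fact decides whether that applies here?**

Every donor molecule is the same. She has no collection of variants to keep represented, and a few correct clones would meet her needs. However many cells the sorter requires, she can obtain them by growing the line. At roughly one transfectant per 2,000 cells, her cuvette should provide around 5,000, which is ample.

**Question 3. What should she do?**

She should proceed in Tb-BSF as planned, delivering the donor and crRNA template together. After six hours of recovery, she should add 40 µg/mL puromycin while keeping selection for Cas12a. A control pulsed without DNA will show whether selection works. She can then confirm integration by PCR and check fluorescence.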